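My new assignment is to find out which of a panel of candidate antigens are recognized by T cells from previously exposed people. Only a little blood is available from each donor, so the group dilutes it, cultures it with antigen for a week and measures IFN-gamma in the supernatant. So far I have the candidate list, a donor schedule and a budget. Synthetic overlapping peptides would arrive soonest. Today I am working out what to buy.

A day-7 signal depends on T cells being stimulated for long enough to multiply. Whole blood contains proteases that probably clear short peptides before then, while intact protein seems to last longer. The quickest purchase could therefore leave me with blank wells for perfectly good candidates.

So I will buy recombinant proteins and use them at 5 µg/mL in 1:10 blood. I want endotoxin under 20 EU/mg, keeping the wells below 0.1 EU/mL. Healthy mitogen wells won't tell me whether antigen survived, so I also need a known protein antigen, plus an irrelevant protein made the same way.

If protein proves unobtainable, I will take the peptides into an overnight assay or isolated mononuclear cells. I can't assume that adding more peptide would help, as that is untested.

The case for all this is still slim, and not every lab sees it. Before committing, I will give sensitized and unexposed donors' blood a known antigen in each form, harvesting overnight and on day 7. Peptide responses present only at the early harvest would support my choice.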